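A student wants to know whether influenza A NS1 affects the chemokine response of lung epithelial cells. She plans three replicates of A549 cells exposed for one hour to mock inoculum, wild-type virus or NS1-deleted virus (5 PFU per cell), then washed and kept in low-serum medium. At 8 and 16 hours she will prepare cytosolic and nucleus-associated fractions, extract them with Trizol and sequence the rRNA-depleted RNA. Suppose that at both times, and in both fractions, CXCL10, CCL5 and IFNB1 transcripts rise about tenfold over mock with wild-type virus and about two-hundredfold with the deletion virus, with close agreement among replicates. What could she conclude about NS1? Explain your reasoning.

The deletion virus induces these transcripts about twentyfold more than wild type does, as early as 8 hours. Could it simply have reached a higher viral load? At 5 PFU per cell, nearly all cells in both groups are infected from the outset, and 8 hours is roughly one replication cycle, so spread contributes little. Losing NS1 also tends to reduce replication in interferon-competent A549 cells, which is the wrong direction to explain a stronger response.

She can conclude that NS1 strongly, though incompletely, suppresses induction of CXCL10, CCL5 and IFNB1 during infection. The matching difference in both fractions points to reduced transcript production or accumulation, rather than just blocked nuclear export.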